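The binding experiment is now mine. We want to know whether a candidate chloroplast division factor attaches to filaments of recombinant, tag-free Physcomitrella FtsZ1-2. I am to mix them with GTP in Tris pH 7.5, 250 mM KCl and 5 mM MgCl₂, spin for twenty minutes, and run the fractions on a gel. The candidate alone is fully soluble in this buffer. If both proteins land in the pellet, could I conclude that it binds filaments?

The standard worry is that the candidate sediments by itself, but its solubility in this buffer disposes of that. I have no such assurance for the other half of the mixture, whose conditions are simply typical of its family. A protein placed in its relatives' conditions may come out of solution, and disordered precipitates can trap bystanders. Any separation by size then makes trapping look like recognition.

In my tubes, the supposed filaments would probably be largely aggregated FtsZ1-2. A shared pellet could have me announcing a filament-binding factor without ever having made a filament. A candidate left in the supernatant would tell me just as little.

The relevant fact is that Physcomitrella FtsZ1-2, along with FtsZ2-1, aggregates at neutral pH and at elevated salt, and this plan supplies both. The reason is unknown, but it makes buffers patterned on Arabidopsis work or the stroma a bad place to begin.

I will keep FtsZ1-2 alkaline from lysis onward and use 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol, adjusted with KOH to exclude sodium. The candidate must then be checked afresh for folding and solubility at that pH. If it passes, I will pre-spin both proteins and assemble 7.5 µM FtsZ1-2 with 5 mM GTP at 25 °C. I will claim binding under these conditions only if the shared pellet depends on GTP and a stained grid shows bundles.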